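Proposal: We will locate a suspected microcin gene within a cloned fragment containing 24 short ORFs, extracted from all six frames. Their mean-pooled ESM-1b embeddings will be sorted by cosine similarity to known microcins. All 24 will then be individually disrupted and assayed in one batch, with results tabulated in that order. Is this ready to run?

Review: Missed annotations would be the usual concern, but extraction from all six frames avoids relying on a gene caller.

The plan does rank divergent peptides by direction alone, which can bury real relatives, possibly because vector length is lost. In whole-genome searches, cosine can thus miss microcins that Manhattan or Euclidean distance on unnormalized vectors retrieves. Reports are mixed, so anyone shortlisting that way should check recovery of known members.

Losing a candidate, however, requires a cutoff, and this proposal has none. The ORF ranked last receives the same experiment on the same day as the first. The metric only arranges the table. Keep the cosine sort, make all 24 disruptions, and let the assays identify the gene.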